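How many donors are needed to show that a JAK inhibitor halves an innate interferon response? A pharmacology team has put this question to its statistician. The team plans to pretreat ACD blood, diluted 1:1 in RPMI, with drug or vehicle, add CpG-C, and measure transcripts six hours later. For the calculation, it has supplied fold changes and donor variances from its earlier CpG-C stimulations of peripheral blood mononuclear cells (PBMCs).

First secure an interferon response to inhibit, which here means planning around R837 or R848. These small molecules induce interferon signatures in six-hour ACD blood, with added inflammation from R848. The oligonucleotides CpG-C and ORN-8L should instead be expected to induce mainly IL-1/NF-κB genes. Effect sizes must come from matching chemistry, matrix, anticoagulant and timing.

To see why, write a transcript's level as baseline B plus an induced amount B(F − 1), where F is its fold induction. Halving the induced amount leaves B(F + 1)/2. The vehicle-to-drug difference on the log2 scale is therefore

d = log2[2F/(F + 1)].

For paired samples, 80% power and a two-sided 5% test, the donor number is approximately

n = 7.85 × s²/d²,

where s is the standard deviation of the paired log2 differences. Small values of n need a t-based correction. A large F borrowed from PBMCs puts d near 1. If F in blood is near 1, however, d approaches zero and no practical enrollment is enough.

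Obtain the inputs as follows.

1. Run a pilot, since the evidence for this blood behavior is sparse and other laboratories' findings are mixed. Titrate CpG-C in each donor's blood and PBMCs, with R848 verifying interferon production and IFN-α verifying responsiveness.

2. Against each donor's unstimulated well, find the percentage of IFIT1, ISG15, MX1 and RSAD2 induced twofold or more. Do this separately for IL1B, IL1A, IL6, TNF, CCL3 and NFKBIA, so that inflammation cannot pass for the desired response.

3. If the blood controls succeed but CpG-C yields interferon only in PBMCs, treat the matrix as the probable cause. Check B-cell activation by cytometry before blaming the reagent, and exclude endotoxin before interpreting its inflammation.

4. Keep CpG-C in blood only if it demonstrably induces interferon there. Otherwise use a small molecule, or move to PBMCs if TLR9 is essential.

5. Estimate F and s with vehicle and drug in the chosen system, and then calculate n.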